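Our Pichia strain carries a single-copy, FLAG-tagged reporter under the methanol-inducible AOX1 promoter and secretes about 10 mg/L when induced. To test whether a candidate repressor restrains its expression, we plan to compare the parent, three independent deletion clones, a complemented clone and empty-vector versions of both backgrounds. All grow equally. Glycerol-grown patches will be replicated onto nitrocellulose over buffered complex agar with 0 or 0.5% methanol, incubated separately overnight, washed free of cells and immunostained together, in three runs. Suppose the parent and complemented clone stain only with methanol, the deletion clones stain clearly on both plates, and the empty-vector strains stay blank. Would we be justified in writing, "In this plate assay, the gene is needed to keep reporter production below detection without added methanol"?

The sentence claims that the gene is necessary for a blank result in this assay, so I need to see what else could make the deletion clones stain without methanol.

Methanol vapour could induce a neighbouring plate, but the plates are incubated separately, and the parent would reveal effective exposure. Endogenous antibody binding or cells sticking to the membrane could give false signal, especially if the deletion alters the wall, but the blank empty-vector deletion strain shows that staining requires the reporter. Equal growth disposes of biomass. Three independent clones and complementation make a stray mutation or reporter amplification implausible.

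Next I'll consider amounts. At 10 mg/L, a patch equivalent to some tens of microlitres of culture would deliver a few hundred nanograms when induced. As carried-over glycerol runs out, AOX1 can derepress to perhaps a few percent of that, giving nanograms, plausibly near the detection limit. The parent could therefore sit just below detection, and a severalfold increase could make the deletion clearly visible. Induced spots might also saturate the stain, so similar darkness on both plates wouldn't establish equal output. But the sentence claims neither that the parent is completely silent nor that the deletion is fully induced.

Could the deletion merely release stored reporter by lysis? The reporter is already secreted, so I expect an overnight membrane to collect much of what the parent makes, and washing away cells makes this explicitly a readout of released product. An effect on export, stability or glycerol use would change the mechanism, yet the gene would still be needed to keep that output undetectable. The wording doesn't assert direct promoter repression, and "without added methanol" allows for whatever the complex medium contains.

Given that pattern across all three runs, I would run the comparison as planned and write the sentence as it stands.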